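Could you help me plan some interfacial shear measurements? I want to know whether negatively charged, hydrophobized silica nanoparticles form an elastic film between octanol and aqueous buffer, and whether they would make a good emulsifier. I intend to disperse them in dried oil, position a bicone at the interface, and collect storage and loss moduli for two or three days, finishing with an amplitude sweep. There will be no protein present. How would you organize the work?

Organize it around the time at which the particles start to settle. In this system the interface turns cloudy in about a day, and the storage modulus has not stopped growing after two, even when the oil starts dry. The bicone is probably sensing particles gathered just above the interface, so your long run could pass off sediment as a film.

1. Prepare your working concentration in dry octanol, in buffer-saturated octanol, and in dry octanol over buffer. Use vessels of the same material as the cell, with the same oil depth. Convenient plastic tubes can miss settling that happens elsewhere.

2. Leave them for the full intended run. Record haze and deposit, and measure the supernatant concentration at a fixed height, frequently at first. Take the earliest sign of concentration loss, haze or deposit as the onset. Appearance alone is not enough, and about a fifth of the silica can be gone from the bulk within a day.

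3. Try the most stable oil condition first. Drying to 0.03–0.06 wt% water is an option, although it does not stop the rise. Do not presaturate out of habit, because water promotes settling and early exposure may make things worse.

4. Complete both the time sweep and the amplitude sweep before the onset for your chosen oil, counting loading time. Mark any later readings as ambiguous.

5. Test adsorption by pendant drop against a particle-free blank. Include positively charged silica at neutral pH, which lowers the tension, as a control. Expect little change from your negative particles over half an hour in saturated oil, which leaves sparse or slower adsorption possible.

6. Assess emulsifying ability by making emulsions. With vigorous mixing, this kind of silica keeps lipase-containing water-in-octanol emulsions stable for weeks.

If you obtain independent evidence of adsorption, assign the early modulus to a particle film. If you do not, report it without that assignment, and let the emulsions decide whether you keep the particles.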